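The viral protein large T is used to keep mouse fibroblasts dividing, partly by suppressing p53, a brake on damaged cells. Nevertheless, severe and prolonged DNA damage can still switch on p53's targets and halt growth, probably by activating enough of the restrained protein.

Receptor mutations meant to cut off signalling can disappoint as well. An overexpressed, "uncoupled" β2 adrenergic receptor still mobilises calcium, probably because a little surface receptor goes a long way. Push hard enough or listen closely enough, and a leftover becomes conspicuous.

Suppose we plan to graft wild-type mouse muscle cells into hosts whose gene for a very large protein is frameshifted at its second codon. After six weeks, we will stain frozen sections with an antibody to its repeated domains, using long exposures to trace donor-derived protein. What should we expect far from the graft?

The host gene is hobbled but present, like p53, and repeated epitopes with long exposures provide the magnification. Distant fibres may therefore stain faintly, suggesting that donor material has travelled further than it has.

On evidence from one protein, such hosts can make up to roughly 10% of the normal amount, probably by starting translation downstream. Many intervening out-of-frame ATGs and an absence of peptides in discovery mass spectrometry do not exclude it. Before grafting, stain untreated host muscle beside wild type and an independent deletion verified to lack the transcript. If the host exceeds that null, it makes its own protein, so graft into the null.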